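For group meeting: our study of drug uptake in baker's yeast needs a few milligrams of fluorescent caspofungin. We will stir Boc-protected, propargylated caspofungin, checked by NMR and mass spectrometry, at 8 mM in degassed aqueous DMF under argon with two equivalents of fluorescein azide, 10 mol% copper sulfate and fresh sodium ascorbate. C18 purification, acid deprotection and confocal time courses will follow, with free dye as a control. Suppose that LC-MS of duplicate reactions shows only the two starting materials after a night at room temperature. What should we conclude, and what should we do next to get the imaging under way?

Two intact starting materials tell us that the coupling did not turn over, but not yet why. NMR and mass spectrometry make a missing alkyne unlikely, and reduction of the azide to an amine would have shifted its mass. Oxygen is a weak suspect with degassed solvent, argon and fresh ascorbate, and 8 mM is ample concentration. A product could hide on the column or fall apart in the source, but substantial conversion should still have depleted the peptide peak.

That leaves unavailable copper as our leading guess. We have only 0.8 mM of it, with no supporting ligand, against ten times as much of a peptide rich in amides and hydroxyls. Boc protection masks the amines, but may not remove enough binding sites to keep the catalyst free. Some labs see ligand-free coupling fail with such protected peptides, while others do not. However, a bad reagent stock would give the same chromatogram, as would an alkyne buried in lipopeptide aggregates. Duplicates share all these faults, so their agreement cannot choose among them, and we have no grounds yet to redesign the conjugate.

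A small reaction with propargyl alcohol would separate the possibilities. If it couples with our azide under the original conditions, the reagents work. If adding our peptide stops it, copper sequestration becomes likely, whereas continued coupling would point to an inaccessible alkyne. More copper is a cheap remedy to try at the same time, and the planned C18 step should remove most of it before it reaches the yeast.

So we will repeat a small portion with about two equivalents of copper sulfate premixed with THPTA and ten of ascorbate, running the propargyl alcohol pair alongside, and check by LC-MS after two hours. If the triazole appears, we scale up directly, purify, deprotect and start the time courses. If it does not, the pair tells us whether to replace the reagents or turn to solvent and linker.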